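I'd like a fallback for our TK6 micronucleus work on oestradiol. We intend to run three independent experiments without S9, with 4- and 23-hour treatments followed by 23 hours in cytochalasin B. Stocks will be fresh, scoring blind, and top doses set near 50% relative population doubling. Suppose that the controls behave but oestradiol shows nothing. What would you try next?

I'd start from the mismatch in pace. Your most heavily treated cells grow at about half speed, yet their treatment ends at a time chosen for cells at full speed. Any test with such a cutoff tends to lump latecomers with those that will never respond. Microbiologists see this with Campylobacter isolates that make hydrogen sulfide slowly: they are labelled non-producers on day three, though most declare themselves by day five.

Your 23-hour washout is that third day, and stopping there could put an active compound on the negative list. The likely reason, still unproven, is that arrested cells need longer to reach mitosis while oestradiol is around.

So lengthen the exposure next. Oestradiol can be missed after one day even at cytotoxic doses, and your recovery period doesn't do the job of a second day's treatment. Rerun your two arms with a 48-hour one, then wash and allow 23 hours in 4.5 µg/mL cytochalasin B. That duration rests on limited evidence and may not be optimal. Space doses closely up to about 75 µM, since the second day adds little toxicity, and keep time-matched controls below a million cells/mL. Accept a negative without S9 only when all three arms are valid and show no increase.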